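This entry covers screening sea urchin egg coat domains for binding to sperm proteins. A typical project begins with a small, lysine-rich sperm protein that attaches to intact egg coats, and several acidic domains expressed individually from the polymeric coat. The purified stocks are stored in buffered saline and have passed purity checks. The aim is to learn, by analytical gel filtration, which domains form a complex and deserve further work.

A quick screen in standard buffer can score a true partner as negative. An isolated domain lacks the coat's many contacts, salt screens its charges, and the column dilutes and separates whatever dissociates. Reducing NaCl to 50 mM may not help, because some complexes need about 5 mM and are largely lost at 10 mM.

1. Use 20 mM HEPES, 5 mM NaCl, pH 7.2, for dialysis of both partners, incubation and running. This choice matters most, and it takes priority over preventing adsorption.

2. Exclude hidden salt. A 150 mM stock at 3% of the volume adds 4.5 mM. Check substitute buffers with I = ½Σcz², where I is ionic strength, c is ion concentration and z is charge. The HEPES supplies around 7 mM, while equimolar phosphate supplies more than 40 mM.

3. Add the smaller partner at twice the molar amount of the larger to favor binding. After five minutes on ice, inspect for precipitation. Proteins that aggregate here need another assay.

4. Run the mixture and each component, then compare fractions by SDS-PAGE. Score only co-elution, because unbound sperm protein can vanish onto the resin. Release it with high salt, and re-equilibrate fully so that the wash cannot disrupt the next sample.

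5. Repeat positives at 10, 20, 50 and 150 mM NaCl. The starting value has limited support, and each pair will have its own tolerance.

6. Verify without a column, since low salt encourages spurious association. Begin native mass spectrometry around 5 mM ammonium acetate, as 20 mM may leave little complex, and take subunit numbers from the masses. Test charge-neutralized variants by microscale thermophoresis in running buffer containing 0.05% Tween 20.

7. Report the buffer with every result. Binding in seawater, and any help from avidity, require their own tests.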